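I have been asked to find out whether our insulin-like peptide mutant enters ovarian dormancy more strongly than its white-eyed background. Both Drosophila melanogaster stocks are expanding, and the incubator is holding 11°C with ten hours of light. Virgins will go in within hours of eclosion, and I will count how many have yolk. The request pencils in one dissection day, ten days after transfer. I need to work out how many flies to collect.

The date matters more than the fly count. I should expect yolk in roughly half of ordinary females at one to two weeks, probably because deposition starts before arrest takes hold. Yolk is rarest near week three, then returns in about half by weeks six to nine without rewarming. Day ten would miss both the deepest arrest and its decline.

I will therefore dissect both stocks at weeks 0, 1, 2, 3, 4, 6 and 9. Four independent vials of ten per date means 280 females per stock, plus controls and spares. Any chamber at stage 8 or beyond makes a female positive, and I will also note the highest stage and any degeneration.

Newly eclosed females should all be negative, and females given a week at 25°C should all be positive. A group rewarmed at week three should make some mature eggs within a week.

My expected timing rests on one laboratory's work, and white-eyed controls can keep substantial yolk even at three weeks. I will find each stock's own minimum, then compare the whole curves.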